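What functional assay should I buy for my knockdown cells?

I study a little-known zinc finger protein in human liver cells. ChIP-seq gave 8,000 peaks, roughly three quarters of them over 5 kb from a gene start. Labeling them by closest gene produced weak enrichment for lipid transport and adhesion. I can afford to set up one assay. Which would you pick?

I would revisit the gene assignments before spending anything. Enhancers can bypass nearby genes, hiding processes such as RNA metabolism from your list. Where a distal peak overlaps an enhancer with ChIA-PET, CAGE or DNase links, substitute those targets. Use the enhancer's published edges, without expanding it to 1 kb. Above all, retain your closest-gene labels for all other peaks. Link catalogs have so many gaps that using them alone throws away the benefit. Rerun with a length-aware test such as Poly-Enrich, and let that ranking guide your purchase.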